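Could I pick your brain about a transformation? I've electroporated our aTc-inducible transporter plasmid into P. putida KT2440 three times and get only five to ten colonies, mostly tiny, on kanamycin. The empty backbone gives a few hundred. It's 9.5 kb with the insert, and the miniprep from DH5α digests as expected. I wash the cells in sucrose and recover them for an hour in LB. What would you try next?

My best bet is that the transporter is toxic and already being expressed, since a Tet module that is tight in E. coli can be almost fully on without aTc in P. putida. The larger size may cost you some colonies, but it explains their tininess less well.

I'd electroporate equimolar amounts of your plasmid, the backbone and, ideally, a frameshifted transporter version. If the frameshift restores healthy colonies, the protein is the problem. If it doesn't, suspect size or DNA quality. Tet control varies between designs and labs, so also test GFP in your exact cassette and backbone in KT2440, with and without aTc, against empty-vector cells.

- To reduce toxicity, try driving tetR from a constitutive promoter known to work in Pseudomonas and weaken the transporter's ribosome binding site. A low-copy RK2 backbone lowers the dose but may not restore an off state.
- To improve delivery, which looks modest even for your backbone, wash three times in room-temperature 300 mM sucrose and use 100 to 500 ng of salt-free DNA at 2.5 kV in a 2 mm cuvette. Recover for two hours at 30°C, plate everything and allow 48 hours.

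Restreak your existing colonies on 50 µg/ml kanamycin and check them by PCR, since tiny ones may be background. Sequence the whole plasmid from any that grow well, because they may have inactivated the insert.

If delivery remains poor, try triparental mating, provided the plasmid has an oriT. If toxicity persists, integrate a single copy with mini-Tn7 or switch to the tighter RhaRS/PrhaB system. Switch straight away if GFP is equally bright with and without aTc.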